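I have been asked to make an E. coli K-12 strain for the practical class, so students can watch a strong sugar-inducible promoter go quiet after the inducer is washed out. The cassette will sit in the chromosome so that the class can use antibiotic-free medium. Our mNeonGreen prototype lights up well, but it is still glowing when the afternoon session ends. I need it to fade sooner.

I will add the ssrA degradation tag ASV, although it is nominally the slow one. AAV looks better on paper, but its reputation comes from plasmids, and with one gene copy it could leave the students nothing to see. mNeonGreen responds so strongly to tagging that ASV should halve the signal in roughly an hour. That expectation comes from Salmonella, and labs disagree, so before class I will check brightness against nonfluorescent cells, block translation, and time the decay relative to the untagged prototype.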